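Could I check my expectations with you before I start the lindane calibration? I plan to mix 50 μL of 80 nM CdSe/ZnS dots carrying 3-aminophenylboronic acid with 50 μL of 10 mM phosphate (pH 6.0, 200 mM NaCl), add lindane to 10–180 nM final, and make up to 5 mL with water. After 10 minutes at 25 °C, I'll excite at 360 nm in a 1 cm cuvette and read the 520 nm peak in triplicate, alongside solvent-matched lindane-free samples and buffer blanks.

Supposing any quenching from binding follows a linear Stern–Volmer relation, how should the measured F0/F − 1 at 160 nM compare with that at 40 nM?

Let's see. Linear Stern–Volmer behaviour means F0/F − 1 = Ksv[Q], so the constant cancels when you compare two concentrations. Your dots end up at 0.8 nM, putting lindane in 50-fold and 200-fold excess, so it's reasonable to use the added concentration for [Q].

Could lindane also dim the signal simply by absorbing light? It would need appreciable absorbance at 360 or 520 nm, but it's a saturated chlorinated ring with no chromophore at either wavelength. Even if I gave it a wildly generous molar absorptivity of 10,000 M⁻¹ cm⁻¹, 160 nM over 1 cm would have an absorbance of just 0.0016, costing roughly 0.2% of the signal at the cuvette's centre. The real loss will be far smaller, so there's no inner filter correction to make. The dots' own absorbance and the solvent are the same in your lindane-free samples.

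Subtract the buffer blank and take F0 from those solvent-matched samples. The ratio is then 160/40, so **F0/F − 1 at 160 nM should be four times its value at 40 nM**, within measurement scatter.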